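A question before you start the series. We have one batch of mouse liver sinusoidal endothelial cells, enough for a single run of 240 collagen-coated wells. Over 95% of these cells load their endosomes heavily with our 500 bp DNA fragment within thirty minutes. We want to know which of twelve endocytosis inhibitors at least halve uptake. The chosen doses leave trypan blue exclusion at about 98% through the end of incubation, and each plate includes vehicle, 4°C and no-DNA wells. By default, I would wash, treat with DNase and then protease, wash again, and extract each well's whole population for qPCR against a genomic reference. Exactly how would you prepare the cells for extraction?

The qPCR will count every amplifiable copy left in a well per genome, wherever that copy sits. Fragment stuck to the cell surface or collagen would therefore look like uptake and could hide inhibition. DNase, protease and washing address that, and the 4°C wells show how much escapes them. The no-DNA wells cover contamination.

Leaky cells could also take in fragment without endocytosis, which makes me consider sorting for live cells. But only about 2% are permeable, while over 95% load heavily. To contribute even half the vehicle signal, each dead cell would need roughly 25 times the load of a healthy one, and it would have to retain that through a DNase treatment that can enter by the same holes. That is implausible. Sorting 240 samples would add delay and uneven losses to a run I can't repeat. If an inhibitor simply detaches some cells, the genomic reference corrects for it.

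A low signal could reflect destruction of fragment after entry. Carried-over DNase could do this at lysis, but protease, washing and a denaturing buffer with EDTA leave it little opportunity. These cells also degrade cargo in lysosomes, so the measurement is strictly of intact internal DNA, and a drug that blocks acidification could preserve some. Still, heavy endosomal loading at thirty minutes indicates that entry is outpacing clearance over that interval, and selecting cells afterward would not alter this limitation.

I see no risk here that justifies changing the default. At the end of the thirty minutes, I would wash with cold buffer, digest with DNase I in buffer containing magnesium and calcium, and then treat with protease, keeping timing equal across wells. Since protease lifts the cells, I would collect each well's entire contents, do the final wash by pelleting in cold PBS with EDTA, and lyse the whole pellet for extraction, without sorting or dead-cell removal.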